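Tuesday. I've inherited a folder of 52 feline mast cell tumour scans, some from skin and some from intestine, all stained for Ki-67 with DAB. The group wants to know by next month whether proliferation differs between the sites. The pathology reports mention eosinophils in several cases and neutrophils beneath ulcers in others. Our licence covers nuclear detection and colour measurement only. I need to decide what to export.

What will the program actually count? It will count anything nuclear and brown. My instinct says granulocytes only pad the denominator, since they don't divide. But in dogs they often acquire a faint nonspecific tint, and reactive stromal cells label as well. If such cells score positive more often than my tumour cells, the percentage goes up. Could I escape by using area? No, the false positives would still be in the numerator, and the more inflamed site could look more proliferative.

Their faintness is what I can exploit. I'll first look at whether these cats' granulocytes are tinted at all. If they're clean, I have ordinary dilution, and a stricter threshold buys less.

Assuming they are tinted, I'll draw around each complete tumour and cut out ulcers, skin adnexa, big vessels and lymphoid aggregates. I'll log inflammatory cells per hundred tumour cells, calling fewer than one negligible, one to ten mild and more than ten marked.

Next I'll take mean DAB from nuclear centres, to avoid edges and background. With zero darkest on the 0–255 scale, my opening bins will be strong under 70, moderate 70–120, weak 120–170 and negative beyond 170. Most of my time should go into moving those limits on inflamed slides, until obvious granulocytes miss the strong bin and well-labelled tumour nuclei still land there. Before freezing them, I must compare any different protocols or scanners in the folder.

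My headline number will be strong nuclei divided by tumour mm². That loses some real, paler proliferation, so I'll export every bin and percent positive too.

Then I'll examine overlays in granulocyte-heavy fields, count some by eye, label markedly inflamed cases unreliable and redo the site comparison without them. Manual hotspot cutoffs won't apply. I can't claim the dark nuclei are all neoplastic, especially in another species, so I'll ask about KIT/Ki-67 double labelling.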